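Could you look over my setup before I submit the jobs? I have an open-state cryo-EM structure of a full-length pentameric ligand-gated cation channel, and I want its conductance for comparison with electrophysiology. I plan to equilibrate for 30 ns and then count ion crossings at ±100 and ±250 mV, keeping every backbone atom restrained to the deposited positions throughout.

“Every backbone atom” includes the extracellular domain, whose lateral entryways may be pinched even with the gate open. Holding them there can suppress inward current severalfold and mimic rectification.

Thirty nanoseconds is too short for them to loosen. Run roughly four one-microsecond simulations with the backbone free, agonist tethered and field off. Once the entryways stabilize, take two or more still-open, hydrated frames, and use those as your restraint references under voltage. Support for this fix is narrow, so keep your original setup as a control and check both directions against experiment.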